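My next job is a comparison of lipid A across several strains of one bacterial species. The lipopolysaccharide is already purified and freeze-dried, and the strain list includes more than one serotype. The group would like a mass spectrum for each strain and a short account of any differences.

Most people would give everything an hour at 100°C in 1% acetic acid and 1% SDS. However, one strain can resist while its spectrum looks fine. I will first check on a silver-stained gel that treatment removes each strain's O-antigen ladder. Wherever it survives, I will try 2% of both reagents, then 4%, sampling hourly for four hours, and adopt the mildest treatment that works. I will then confirm that spectrum on independently purified material, using 1 M acetic acid at 100°C for 1.5 to 4 hours.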